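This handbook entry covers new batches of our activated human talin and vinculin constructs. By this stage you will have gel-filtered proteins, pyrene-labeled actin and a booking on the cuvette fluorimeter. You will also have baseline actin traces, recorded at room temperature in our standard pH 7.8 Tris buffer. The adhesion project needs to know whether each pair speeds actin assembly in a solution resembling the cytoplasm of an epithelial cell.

The first and fifth steps matter most, because merely adding KCl to the standard assay can make an active pair look inactive.

1. Set 37 °C, pH 7.0 and 100 mM KCl together, with 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. Salt screens electrostatic binding, whereas warmth and lower pH favor assembly, so changing salt alone biases the test toward a negative.
2. Adjust the pH warm, preferably using MOPS, because Tris loses about 0.03 units per degree of warming. Prewarm the mixture and measure the temperature inside the cuvette, which can be cooler than the holder.
3. Try actin alone at 1.5–2.5 µM. Spontaneous assembly is faster here, so use less if you cannot resolve the lag.
4. Record actin alone, with talin, with vinculin and with both, titrating one partner in the low micromolar range. Divide each maximum slope by the actin-only slope from identical conditions, so that faster background assembly is not credited to the proteins.
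5. Repeat at 25 mM KCl, pH 7.8 and 20 °C, where a working complex should stimulate strongly. Seeds cannot replace this control because they test only the actin.
6. If both conditions are negative, review the preparation and constructs. Talin needs its autoinhibition released, beyond exposure of its vinculin-binding sites, and vinculin needs both head-tail contacts disrupted.
7. If the warm run is positive, increase KCl toward 150 mM at fixed temperature and pH, since activity beyond 100 mM is unestablished.
8. Count filaments by TIRF to confirm nucleation. Assess capping through elongation from about 100 pM spectrin-actin seeds, because it can survive salt that abolishes nucleation.
9. Repeat with profilin before drawing conclusions about cells, since it greatly reduces this nucleation.

This procedure rests on constitutively active mutants of one pair, so check other regulators individually. The separate contributions of temperature and pH are unknown.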